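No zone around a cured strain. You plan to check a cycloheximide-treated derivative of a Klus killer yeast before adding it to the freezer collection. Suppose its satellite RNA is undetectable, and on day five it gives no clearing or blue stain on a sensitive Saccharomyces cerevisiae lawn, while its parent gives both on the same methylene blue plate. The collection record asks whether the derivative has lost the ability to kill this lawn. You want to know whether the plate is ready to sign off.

Accept the reading. A blank plate misleads when it is taken to mean that a lawn has no response of any kind. For example, Kodamaea ohmeri LESF 1474 develops a late white halo containing extra elongated cells around the Klus producer DSM-70459, without detectable death, and finding that takes longer incubation. Your record asks only about killing, which the standard score measures, and the parent shows that the assay worked. Enter the derivative as non-killing on this lawn, freeze the stock and discard the plate.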